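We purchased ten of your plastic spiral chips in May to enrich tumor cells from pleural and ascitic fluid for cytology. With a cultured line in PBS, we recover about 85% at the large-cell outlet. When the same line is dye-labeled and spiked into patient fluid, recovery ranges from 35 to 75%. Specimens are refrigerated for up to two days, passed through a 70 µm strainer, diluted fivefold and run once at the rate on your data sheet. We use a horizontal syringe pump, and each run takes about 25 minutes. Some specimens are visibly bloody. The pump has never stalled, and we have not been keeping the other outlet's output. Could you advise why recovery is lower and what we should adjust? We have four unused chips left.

The likeliest cause is that patient fluid disturbs focusing, through crowding by blood cells or viscosity from protein and mucus. Cells may also settle in the horizontal syringe over 25 minutes, or be trapped in fibrin on the strainer. Your PBS result suggests the chip and flow rate are fine.

On your next run, keep both outlets and count labeled cells before and after straining, in each outlet, and in a rinse of the syringe and tubing. A used chip that still gives about 85% in PBS will do, so save your four new ones.

If the missing cells are in the small-cell outlet, spin the specimen at 300 g for five to ten minutes and resuspend in PBS. Lyse red cells in bloody specimens with ammonium chloride, checking that morphology remains acceptable. If you cannot centrifuge, try twentyfold dilution.

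If they remain in the syringe, mount it vertically with the tip down, or load freshly mixed five-minute portions. Adding 0.5% BSA reduces sticking. If they disappear at the strainer, rinse it through, collect future specimens into EDTA and process them the same day where possible.

Should washed specimens still perform poorly, send us the counts and rerun the small-cell fraction. For patient cytology, keep an unprocessed portion and examine the strainer residue, since real tumor clusters can exceed 70 µm.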